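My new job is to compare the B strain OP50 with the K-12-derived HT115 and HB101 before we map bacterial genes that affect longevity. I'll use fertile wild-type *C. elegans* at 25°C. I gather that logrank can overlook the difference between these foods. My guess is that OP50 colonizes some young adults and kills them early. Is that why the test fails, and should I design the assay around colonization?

I need to separate my guess from what is known. These two foods give about 15% more mean lifespan than OP50, with curves that split early and meet again later. Logrank can lose that signal because later deaths dilute or cancel it. That follows from the timing, whatever the worms die of. Colonization is only a possibility, and survival curves can't establish it, so I won't build anything on it.

The timing is what I should plan around. The generalized Wilcoxon test puts most weight on early deaths, so it fits. I'll also report logrank, to cover late effects that Wilcoxon could overlook. For each food I'll tabulate the Kaplan-Meier mean and the age by which three quarters have died.

For mapping, I need to know how far apart the parent strains are. That calls for a confidence interval on the difference in means. Discarding a pair over a large logrank P value could cost me a perfectly good phenotype.

I'll record Wilcoxon as the primary test today, then set up all three foods in parallel.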